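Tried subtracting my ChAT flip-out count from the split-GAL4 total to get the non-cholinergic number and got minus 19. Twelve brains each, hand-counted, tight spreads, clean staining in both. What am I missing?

The subtraction assumes that every flip-out cell is also in your split-GAL4 count, and minus 19 tells you that isn't so. With twelve brains each and tight spreads, I'd trust the counting and suspect that the two genotypes label different populations. The counts alone can't tell you why, but these are the causes I'd consider:

- The flip-out records developmental expression. If the split drives FLP, a cholinergic cell that expressed it briefly in the larva or pupa stays labelled, while your total shows only adult expression. You can avoid this by reversing the logic, with ChAT driving FLP and the split driving a UAS stop-cassette reporter, although that arrangement can also label outside cells. If yours already runs that way, start with the next cause.
- The reporters differ in sensitivity. Copy number, landing site and tag can all change how many cells you see, even with clean staining. Recount with matched reporters, ideally the same flip-out construct with its stop removed.
- The flip-out labels cells independently of the split. Stain siblings lacking one hemidriver or FLP, which should be blank, and replace the leaky FLP or reporter if they aren't.

The quickest first step is to compare your existing stacks cluster by cluster, confirming that the age, sex and counted region match. Entirely new clusters suggest developmental expression or leak, while extra cells within familiar clusters lean towards sensitivity.

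For a direct test, put a strong UAS red reporter into the flip-out animals so that both populations appear in the same brain. Flip-out cells without red point to earlier expression, provided the split drives FLP and the leak controls are blank. If they are all red and the total rises, your original reporter was undercounting.

To get the number you actually want, I'd do ChAT HCR or another fluorescent in situ on six to eight brains with the split driving ordinary GFP, and count the ChAT-negative GFP cells. It needs no new stocks and is easier to score than anti-ChAT, which mostly stains neuropil. Don't treat the present result as zero, because the extra cells could be hiding a sizeable non-cholinergic group. For now, report each count with its genotype, spread and sample size, and give no remainder or percentage.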